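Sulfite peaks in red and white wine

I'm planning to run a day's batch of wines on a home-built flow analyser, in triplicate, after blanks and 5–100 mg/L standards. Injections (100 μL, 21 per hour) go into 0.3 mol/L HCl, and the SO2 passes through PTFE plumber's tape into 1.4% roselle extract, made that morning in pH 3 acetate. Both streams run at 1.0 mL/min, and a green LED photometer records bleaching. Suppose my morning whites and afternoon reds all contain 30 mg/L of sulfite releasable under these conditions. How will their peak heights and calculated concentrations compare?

Once your sample meets the acid, its releasable sulfite becomes dissolved SO2. The plug takes about six seconds to pass a given point, somewhat longer with dispersion, and a fraction of the gas crosses the tape's pores. At pH 3 it becomes mostly bisulfite and adds to the roselle anthocyanins, bleaching them. Neither transfer nor reaction needs to finish, because the fixed flows give standards and wines the same time. Red wine pigments and tannins are nonvolatile and stay behind. Reds do bind sulfite differently, but your equal releasable concentrations already account for that.

Would an afternoon molecule meet a different membrane? The pores would have to become appreciably wetted or coated to reduce transfer. PTFE is inert to this acid, and wine-strength ethanol does not readily wet it. Each 100 μL injection is also followed by nearly three minutes of clean carrier, so substantial fouling within a day is unlikely.

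It could also meet an aged reagent, but anthocyanins at pH 3 and room temperature, away from strong light, generally fade over days or longer. A few hours should change the response little. Since your reds all run late, any drift from reagent, tape or room temperature would look like a wine difference, but I would roughly expect a few percent, or about 1 mg/L. Reinjecting a standard in the afternoon would show it.

The molecule is most vulnerable while waiting in an open cup, where it can escape or oxidise. That matters over hours, but little over the nine minutes needed for a triplicate from a freshly opened, covered sample.

You should see essentially equal bleaching peaks for the morning whites and afternoon reds, with both calculating to about 30 mg/L and no colour correction needed. That figure represents sulfite released under your conditions, which may be well below total sulfite.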